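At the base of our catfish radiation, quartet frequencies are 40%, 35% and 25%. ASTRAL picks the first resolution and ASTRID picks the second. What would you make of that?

I'd treat that node as unresolved, with a hint of gene flow. The top two resolutions are close enough for gene tree error or missing data to tip the methods different ways.

Incomplete lineage sorting alone predicts equal minority frequencies, so 35% versus 25% is the interesting part. Compare those counts with a binomial test, using informative loci as your sample size. The gap is convincing with 1,000 loci, but not with 100.

Then collapse gene tree branches below about 10% bootstrap, remove suspect paralogs and compositionally biased loci, and recalculate. If the imbalance persists, especially among well-supported genes, test for introgression with D statistics or a small SNaQ network. If the frequencies even out, run ASTRAL's polytomy test (`-t 10`) and report a polytomy unless it is rejected.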